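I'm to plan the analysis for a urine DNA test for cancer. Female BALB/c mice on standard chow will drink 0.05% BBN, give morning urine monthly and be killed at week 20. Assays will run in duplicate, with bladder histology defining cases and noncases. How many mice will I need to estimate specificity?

Before calculating, I notice that the test samples more anatomy than its reference does. If a different strain or sex puts tumors beyond the customary organ, correct detections get scored as errors.

Urine passes through the renal pelves and ureters, and in these females, for no known reason, that is where cancer mostly grows. About 85–90% of evaluable mice have it by weeks 17–20, against under 20% in the bladder. Most of my noncases would have cancer, so a good test could look hopelessly nonspecific at any sample size.

I'll therefore size the specificity estimate on untreated mice. Case status will require sections of both pelves, both whole ureters and the bladder, including from early deaths, which invasive upper tract tumors most likely explain. I'll schedule the harvest near week 17 and provisionally allow for losing a third. Since the rates are tentative and diet affects the site, final numbers will follow a pilot on our chow.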